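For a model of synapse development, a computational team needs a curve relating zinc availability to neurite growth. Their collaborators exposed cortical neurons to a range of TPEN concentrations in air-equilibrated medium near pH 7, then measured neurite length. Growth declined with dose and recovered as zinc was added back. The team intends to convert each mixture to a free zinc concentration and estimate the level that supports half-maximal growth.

That fit assumes the mixtures vary only zinc. Consider TPEN's binding site, which can be empty, protonated or zinc-occupied before Cu(I) arrives. Dividing its Cu(I) constant by the summed weights of those states gives:

log K′ ≈ 16.8 − log[1 + 10^(7.19 − pH) + 10^(15.6 − pZn)]

Here pZn is −log of free molar zinc. At pH 7, log K′ falls from about 16.4 without zinc to 10.2 at 1 nM, roughly a millionfold. Meanwhile, oxidation to Cu(II) lets unoccupied TPEN capture even tightly buffered Cu(I), a reaction known from buffer and plausible in culture. Raising zinc therefore switches off copper removal, and the fitted midpoint might describe that switch.

An independent copper test must precede fitting. Compare vehicle, TPEN, cell-permeant Cu(I)-selective PSP-2, and PSP-2 loaded with equimolar Cu(I). Titrate each for neuronal viability, starting TPEN below 1 µM, and measure cellular metals.

If only unloaded PSP-2 mimics TPEN, the midpoint cannot be called a zinc requirement. If PSP-2 depletes copper without affecting growth, fit provisionally and confirm with zinc imaging, since manganese and iron remain possible.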